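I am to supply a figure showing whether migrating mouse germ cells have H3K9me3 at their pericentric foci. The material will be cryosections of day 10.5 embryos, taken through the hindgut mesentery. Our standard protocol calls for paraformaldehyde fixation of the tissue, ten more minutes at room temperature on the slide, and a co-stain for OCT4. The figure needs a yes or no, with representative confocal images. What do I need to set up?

My first thought is of the false loss that this mark shows in germ cells. In routinely fixed sections at day 11.5, pericentric H3K9me3 and H4K20me3 fade or disappear while the somatic cells look fine, although both marks persist at lower levels. For that age I would post-fix slides for 30 minutes at 37 °C, compare them with briefly fixed neighbours, and check spreads before calling anything absent.

These embryos are day 10.5, though. At that stage neither mark needs extended fixation to be seen, so the standard preparation can answer the question. Nobody is asking me to follow the cells into the next day, either.

Cryosections are already the right material for H3K9me3. I will wash off the embedding medium, give the usual ten minutes, and stain. Then I will find the OCT4-positive nuclei and look for H3K9me3 over their DAPI-dense regions, with the ordinary control lacking primary antibody alongside. I expect clear foci. I am booking the confocal and running the protocol as written.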